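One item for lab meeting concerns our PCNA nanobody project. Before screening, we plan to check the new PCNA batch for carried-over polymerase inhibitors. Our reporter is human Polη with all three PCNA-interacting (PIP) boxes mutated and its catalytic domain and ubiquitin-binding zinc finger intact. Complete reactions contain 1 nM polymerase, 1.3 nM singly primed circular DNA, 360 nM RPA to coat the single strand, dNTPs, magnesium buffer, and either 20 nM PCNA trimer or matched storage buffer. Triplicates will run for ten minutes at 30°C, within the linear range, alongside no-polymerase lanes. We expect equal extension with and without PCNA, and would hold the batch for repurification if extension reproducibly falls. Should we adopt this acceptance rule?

The proposed rule treats reduced extension as evidence of a carried-over inhibitor. It holds only if clean PCNA would itself leave this reaction essentially unchanged, so the question is whether the protein could either mimic inhibition or conceal it.

Concealment would occur if PCNA stimulated Polη enough to offset a contaminant. Mutating the PIP boxes might not eliminate every contact, and a clamp encircling the DNA could make a weak residual interaction significant. However, the listed reaction contains neither RFC nor ATP for loading, and the circular template has no free end over which the ring could thread. PCNA should therefore remain in solution. The intact zinc finger offers no obvious alternative route, because it binds ubiquitin, and nothing indicates that this batch is ubiquitinated or could become so in the assay.

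False inhibition could arise if a loaded clamp obstructed the primer terminus for a polymerase unable to engage it, but the absence of loading removes that explanation too. Free PCNA might instead sequester the enzyme, given its twentyfold excess. That would require binding in roughly the tens of nanomolar range or tighter, which is implausible with all three PIP boxes disabled. Competition with RPA is similarly unlikely, since PCNA has little affinity for single-stranded DNA and RPA is eighteen times more abundant.

The remaining alternatives are technical. Salt or glycerol introduced with the protein is covered by the matched storage buffer. A reaction that had reached its plateau could hide partial inhibition, but the ten-minute measurement lies within the linear range. Triplicates reveal scatter, and the no-polymerase lanes establish background. A contaminating nuclease could lower the product without acting on Polη, although that would equally justify repurification.

Equal extension is thus the expected result for a clean batch, and a reproducible fall would most likely come from something accompanying the PCNA. A pass would show no detectable inhibition at the tested concentration, which is the stated purpose of the check. The rule can be adopted as written, with good confidence.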